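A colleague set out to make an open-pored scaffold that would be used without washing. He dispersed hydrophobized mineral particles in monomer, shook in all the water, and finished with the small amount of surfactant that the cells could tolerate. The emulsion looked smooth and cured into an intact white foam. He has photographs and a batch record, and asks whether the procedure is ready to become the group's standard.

The procedure is not ready, because a smooth, stable emulsion can still cure with closed pores. By the time his surfactant arrived, the droplets already had particle shells, and a low dose probably penetrates those poorly. He should fracture the foam and look for connecting windows under the electron microscope.

The most useful change is to move the surfactant one step earlier. He should blend it with an equal mass of monomer reserved from the formulation and split the water three ways. After two portions have been taken up, he should add the blend, shake in the third, and cure. The idea is to let the particles settle at the interface first and then create new interface with surfactant present.

Moving it all the way to the beginning could prevent stable emulsification. He should also keep shaking, as a centrifugal mixer may be ineffective with particles.

Support for this timing is qualitative, and outcomes elsewhere are inconsistent. Before fixing a standard, he should compare initial, intermediate and final addition without changing the dose, and test cells on unwashed samples.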